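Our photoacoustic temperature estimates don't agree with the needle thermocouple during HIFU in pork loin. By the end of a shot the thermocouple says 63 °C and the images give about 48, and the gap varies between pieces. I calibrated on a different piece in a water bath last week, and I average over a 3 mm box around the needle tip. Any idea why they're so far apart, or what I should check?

The 3 mm box is my first suspect. A HIFU focus is often only 1 to 2 mm wide, so you're averaging the hot centre with cooler tissue, and small shifts in needle position change the gap between pieces. Reanalyse with progressively smaller regions, excluding the needle's own signal. If the estimate climbs towards 63 °C, that explains much of it.

The thermocouple may also read high, because ultrasound causes viscous heating at the needle. Look for a fast jump at switch on and a matching drop at switch off. If they're there, extrapolate the slower cooling curve back to the end of the shot and compare that value. A fine wire thermocouple, around 50 microns, reduces the artefact. Run the laser alone too, to check for light heating the needle.

Then there's the calibration. Amplitude is roughly linear with temperature only up to about 45 to 50 °C, beyond which coagulation changes the tissue's optical properties and Grüneisen parameter. A pale core, or a signal that doesn't return to baseline after cooling, means you've left the valid range. Pieces also differ, particularly as fat responds in the opposite direction to muscle. Use lean regions, calibrate fractional signal change, and measure each piece's starting temperature, since a core still cool from the fridge will throw off the conversion.

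For the next run, let a piece equilibrate in degassed saline, locate the tip by scanning the focus at low power, and give a shot that stays below 45 °C. Compare the two readings during cooling, from a second or two after switch off, when the artefact has faded and the gradients are gentler. If they still disagree, recalibrate on that piece. If they agree, increase the power stepwise to find where they part, and above that rely on the corrected thermocouple, using the images to track coagulation.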